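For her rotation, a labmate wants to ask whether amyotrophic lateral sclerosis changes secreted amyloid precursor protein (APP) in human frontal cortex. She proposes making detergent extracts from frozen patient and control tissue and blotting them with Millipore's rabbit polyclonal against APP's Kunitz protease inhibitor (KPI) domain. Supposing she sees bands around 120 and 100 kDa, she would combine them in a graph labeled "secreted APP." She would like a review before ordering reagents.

She should keep the bands apart. In human frontal cortex detergent extracts, this antibody's 120 kDa band aligns with the cleaved forms sAPPα and sAPPβ, while its 100 kDa band does not. Adding them counts an unidentified protein, with an effect on this disease comparison that remains unsettled. Full-length APP can also carry KPI and runs near the cleaved forms, so even the upper band cannot prove secretion.

She should begin with one or two extracts.

1. Load 30 μg of protein per lane on a 7.5% SDS gel. Probe the blot with anti-KPI at 1:500 and IBL mouse anti-sAPPα at 1:100 in separate fluorescence channels. Probe adjacent lanes separately with IBL anti-sAPPβ at 1:100, because it is also a rabbit antibody.

2. Compare the KPI signal with each IBL antibody's upper band. Their lower bands come from APP695, a splice form lacking KPI. Both antibodies are needed because sAPPα and sAPPβ can migrate differently.

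3. If all the KPI signal aligns, quantify it as pooled KPI-containing APP. If a band matches neither upper band, give that name only to the aligned signal and measure the other separately. Compare the groups with and without it, and report both results if the conclusion changes.

4. Probe a separate lane for APP's intracellular C-terminus, which secreted forms lack. If this marks the upper band, quantify with the IBL antibodies instead, counting both of their bands. If it does not, and a full-length positive control works, treat the band as mostly cleaved APP.

Cleavage in tissue still does not demonstrate release from cells. To enrich secreted forms, the first thing to try is a detergent-free, high-speed supernatant, followed by another C-terminal check.

If she can buy only anti-KPI, she should graph each band separately and remove "secreted" from the label.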